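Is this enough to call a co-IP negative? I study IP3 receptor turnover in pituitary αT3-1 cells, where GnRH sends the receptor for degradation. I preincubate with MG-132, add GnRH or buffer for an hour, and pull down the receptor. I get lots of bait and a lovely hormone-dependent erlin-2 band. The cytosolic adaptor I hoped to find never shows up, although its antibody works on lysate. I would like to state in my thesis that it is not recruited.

A partner band reflects both how much receptor you recover and how much of that receptor carries the partner. MG-132 protects the receptor, but it can also shift binding, upward for one protein and downward for another. Your erlin-2 band can therefore look superb while a real adaptor interaction slips below detection. Having the drug in the buffer control will not restore recruitment that it suppresses.

Try outrunning degradation instead. Without MG-132, sample at perhaps 0, 5, 10, 20 and 40 minutes after GnRH, and probe the pull-downs for receptor, erlin-2 and adaptor. Settle on an early point with partner binding and adequate receptor, scaling up the culture if necessary. Next, run buffer and GnRH with and without inhibitor in one experiment. Keep lysis cold and gentle, and include an IgG precipitation from stimulated cells. Express each partner, minus background, relative to precipitated receptor.

Your adaptor may still be negative, since this effect is thinly documented and its frequency is unknown. Until you check, your thesis can say only that you saw no association while proteasomes were inhibited.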